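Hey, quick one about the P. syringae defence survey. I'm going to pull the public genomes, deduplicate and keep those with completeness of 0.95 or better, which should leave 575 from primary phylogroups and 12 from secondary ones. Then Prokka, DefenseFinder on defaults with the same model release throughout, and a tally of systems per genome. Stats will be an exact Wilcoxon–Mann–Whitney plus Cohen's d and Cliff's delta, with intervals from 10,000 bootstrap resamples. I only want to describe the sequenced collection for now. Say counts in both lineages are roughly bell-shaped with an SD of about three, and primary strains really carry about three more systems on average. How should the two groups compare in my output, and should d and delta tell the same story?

Let's first imagine the lineages were identical. Would 575 against 12 create a gap? The small group's mean would be noisy, but equally likely to land high or low, and with similar shapes and spreads the rank test remains valid. Our standard error is 3 × √(1/575 + 1/12), about 0.88 systems, so a gap of three is around 3.4 standard errors. Imbalance limits precision without biasing the difference.

Our tally responds to recognisable, annotated genes, so fragmented assemblies or unmodelled systems could lower it. To create or erase this gap, though, we would need to miss about three extra systems per genome in one lineage. That is unlikely among related, largely complete genomes run through the same models.

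We should see primary strains ahead by about three systems, with a rough 95% interval of 1.3 to 4.7, and roughly a 90% chance of a significant rank test. Cohen's d should be near 1.0 (roughly 0.4 to 1.6) and Cliff's delta near 0.52 (roughly 0.25 to 0.75). They tell the same story on different scales: a random primary genome beats a random secondary one about 76% of the time, counting ties as half.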